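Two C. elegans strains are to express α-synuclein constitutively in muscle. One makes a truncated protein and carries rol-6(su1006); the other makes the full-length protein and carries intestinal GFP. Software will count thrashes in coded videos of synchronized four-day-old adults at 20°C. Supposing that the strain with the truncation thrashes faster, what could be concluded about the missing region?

Observer bias, the usual objection to thrashing counts, is removed by automated scoring of coded videos. What remains is that each protein travels with its own marker. Whenever two things change together, the outcome cannot be assigned to either alone. Faster thrashing might belong to the truncation or to the marker, and a harmless region could be wrongly declared toxic.

Nor is it safe to argue that rolling could only make performance worse. With inducible muscle β-amyloid, Rollers paralyze later than intestinal GFP strains bearing the same construct, and so appear protected. That finding is unexplained and may not extend to constitutive α-synuclein or to thrashing. It justifies a check without predicting a direction.

The result would thus show only that the strains differ. As in the paralysis assay, attributing the difference to the protein requires a shared marker. Build the truncated line with intestinal GFP, confirm comparable expression by immunoblot, and test it beside the full-length GFP line in at least three runs. If the truncation is responsible, its advantage should survive the matching.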